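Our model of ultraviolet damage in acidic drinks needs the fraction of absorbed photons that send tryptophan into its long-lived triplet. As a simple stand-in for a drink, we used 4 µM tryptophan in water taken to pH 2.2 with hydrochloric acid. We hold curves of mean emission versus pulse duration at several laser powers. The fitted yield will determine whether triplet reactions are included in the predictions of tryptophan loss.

The yield must come from new, buffered samples. In acid alone, emission climbs during roughly 0.5–10 µs, most likely because illumination converts cations to more fluorescent zwitterions that revert slowly. This counteracts the dimming caused by the triplet. Fitting the existing curves could return a yield near zero and wrongly remove triplet chemistry from the model.

1. Dissolve 0.477 g of HEPES in water, add the tryptophan, titrate to pH 2.2 with HCl and dilute to 50 mL. The resulting 40 mM HEPES evidently provides rapid proton exchange, despite being far from its customary pH.
2. Prepare companion samples spanning 0–40 mM at identical pH, and compare them at the top laser power. Continue only when the climb is gone and the most concentrated samples agree in shape. Any hidden remainder would still lower the yield.
3. Acquire curves at 290 nm over approximately 5–90 kW/cm², keeping the light on about 1% of the time. Add an oxygen-free sample to make the triplet more prominent.
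4. Run one joint fit containing the triplet, a radical with a 60–100 µs relaxation, and a slower dark species. The triplet's amplitude multiplied by its relaxation rate gives its build-up rate, b.
5. Below saturation, calculate the yield as b/(σΦ), where σ is the absorption cross-section and Φ is the photon flux. If the model also needs the intersystem crossing rate, divide the yield by the fluorescence lifetime at pH 2.2.
6. Compare the answer with the neutral-pH yield of roughly 0.08. Treat this only as a guide, because the rates in acid lack independent determination.
7. Carry the yield and its uncertainty into the damage model, and only then decide whether triplet reactions matter. Note that 100 ns pulses cannot resolve the very short-lived protonated triplet, and that real drinks contain quenchers absent from this solution.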